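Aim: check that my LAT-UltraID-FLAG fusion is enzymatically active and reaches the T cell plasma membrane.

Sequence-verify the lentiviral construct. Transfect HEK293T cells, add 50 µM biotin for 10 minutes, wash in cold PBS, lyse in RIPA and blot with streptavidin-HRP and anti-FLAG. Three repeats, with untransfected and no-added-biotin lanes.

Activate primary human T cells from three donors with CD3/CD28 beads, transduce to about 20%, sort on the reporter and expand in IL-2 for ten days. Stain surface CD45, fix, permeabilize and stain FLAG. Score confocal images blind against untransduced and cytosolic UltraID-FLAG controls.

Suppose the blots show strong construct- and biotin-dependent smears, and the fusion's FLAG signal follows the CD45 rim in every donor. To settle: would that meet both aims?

The imaging is where I pause first. Judging membrane localization by a bright outline works best in large, spread cells, where plenty of cytoplasm separates the nucleus from the edge. Primary T cells are small and mostly nucleus, so even a soluble protein can form a ring that appears to follow CD45. However, these cells have been activated and expanded, which generally gives them more cytoplasm, and the images are scored against cytosolic UltraID-FLAG in the same cell type. That control shows exactly what a misleading ring would look like, so the design already addresses this risk.

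LAT also occupies vesicles, some of which could lie too close to the surface for confocal imaging to resolve. I would expect those to look punctate or clustered, though, rather than consistently tracing CD45, and the aim only requires that some fusion reaches the plasma membrane. Staining CD45 before permeabilization gives a true surface reference, while permeabilizing afterward exposes the cytoplasmic FLAG tag. Untransduced cells cover antibody background.

On the blot, endogenous biotinylated carboxylases will bind streptavidin, but they give discrete bands that also appear in untransfected cells. UltraID may use traces of biotin in the medium, which the lane without added biotin reveals. Ten minutes suits this fast enzyme, and a strong smear requiring both construct and biotin is hard to explain without catalysis. The FLAG blot would also reveal substantial cleavage releasing free enzyme.

Does it matter that activity is tested in HEK293T cells? The ligase needs ATP and biotin, with no T cell partner, and it faces the cytosol in both cell types. Labeling efficiency could differ in T cells, but neither that nor normal LAT signaling is being claimed.

I would go ahead as planned. With the rim scored against the cytosolic control as described, I am fairly confident those results would meet both aims, and I see little risk in concluding that the fusion is active and reaches the T cell plasma membrane.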